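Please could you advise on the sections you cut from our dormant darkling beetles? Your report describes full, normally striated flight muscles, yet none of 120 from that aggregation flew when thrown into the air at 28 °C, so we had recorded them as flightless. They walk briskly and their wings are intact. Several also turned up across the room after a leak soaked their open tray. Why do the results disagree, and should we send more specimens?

Most likely your beetles can fly but are unwilling to while dormant. The sections show that the muscle is there, whereas throwing tests whether they choose to use it, and warmth alone often does not lift that inhibition. Some dormant darkling beetles ignore throwing yet fly to escape wetness, which would explain the leak, although yours could have walked. I would change the record to "no flight when thrown".

There is no need to send more yet. I would try the following first:

1. Stand an earthen tile in a tray, clear of the walls, and half submerge it, so that flight is the way off its wet top. Cage the tray, place 20 beetles on the tile and keep 20 dry, at 28 °C. Count those that fly, stay or enter the water.
2. If they stay, provide twigs for take-off and film through dusk and overnight under infrared, since many darkling beetles fly only then. Any flight proves ability, and flight from the wet tile alone would identify the trigger.
3. Wetness may not move every species. If neither group flies, give them food, water and active-season day length, and retest weekly for a month or so. Include active beetles if available, because if they also fail, the test is unsuitable.

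Normal striation does not prove that a muscle can power flight. If they remain grounded while active beetles fly, send five to ten of each alive, so that muscle size and mitochondrial enzyme staining can be compared.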